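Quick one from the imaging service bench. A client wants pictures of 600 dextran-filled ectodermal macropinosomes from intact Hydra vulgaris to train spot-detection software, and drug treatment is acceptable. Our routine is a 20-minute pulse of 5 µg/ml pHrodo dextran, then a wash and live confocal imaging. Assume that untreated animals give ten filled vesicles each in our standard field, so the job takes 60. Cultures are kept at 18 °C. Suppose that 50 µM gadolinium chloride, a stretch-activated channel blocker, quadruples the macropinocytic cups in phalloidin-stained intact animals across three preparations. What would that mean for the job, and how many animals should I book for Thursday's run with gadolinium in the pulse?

The phalloidin count tells me how many actin cups were open at the instant of fixation. The client needs vesicles that closed during the pulse, trapped dextran and became acidic enough to light up. Dividing 60 by four gives 15 animals, but only if all those steps keep pace with the cups.

I have little reason to doubt the count itself. It held across three preparations, and it came from intact animals, as ours will be. The 18 °C culture temperature is ordinary for Hydra, and our baseline of ten already allows for the usual losses from washing, slow acidification and the size of the field.

The weak link is between a cup and a sealed vesicle. The number of cups standing at any moment is their rate of formation multiplied by how long each lasts. I would see four times as many if they formed four times as often, but also if each took four times as long to close, with no extra uptake at all. If many stalled or collapsed, uptake could even fall. Blocking stretch-activated channels might really trigger more cups, but gadolinium also blocks other calcium entry and binds membrane lipids, so it could plausibly hinder closure. Repeating a fixed stain cannot separate these cases.

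Could I book 60 and add the drug anyway, hoping to finish early? The client allows it, but I would be swapping a known yield for one that could move either way. With only a 20-minute pulse, even delayed closure would cost me vesicles, because dextran in a cup that is still open washes away.

I'll book 60 animals for Thursday and run the routine pulse without gadolinium. Quadrupled cups do not establish any gain in filled vesicles, so they don't justify a smaller booking. Stalled closure is only a risk, and the drug might help, but I can't predict its yield, whereas I'm confident that 60 untreated animals will give about 600.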